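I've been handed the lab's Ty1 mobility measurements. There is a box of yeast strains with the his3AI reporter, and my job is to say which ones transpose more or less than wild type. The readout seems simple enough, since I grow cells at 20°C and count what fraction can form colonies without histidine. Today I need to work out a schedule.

I should harvest every strain in mid-exponential growth, after equal doublings, and plate it straight away. Going from 5,000 to 10⁷ cells/mL gives about eleven doublings, though I need pilot curves to confirm that growth hasn't slowed by then. Slower strains just get longer.

Letting everything saturate would be easier, but it could cut apparent rates something like sixfold, and unevenly across strains. Nor can I park cultures in fresh medium at 30°C, because the His+ share shrinks as they divide, even though insertions are inherited. If colonies are scarce, I'll grow larger volumes.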